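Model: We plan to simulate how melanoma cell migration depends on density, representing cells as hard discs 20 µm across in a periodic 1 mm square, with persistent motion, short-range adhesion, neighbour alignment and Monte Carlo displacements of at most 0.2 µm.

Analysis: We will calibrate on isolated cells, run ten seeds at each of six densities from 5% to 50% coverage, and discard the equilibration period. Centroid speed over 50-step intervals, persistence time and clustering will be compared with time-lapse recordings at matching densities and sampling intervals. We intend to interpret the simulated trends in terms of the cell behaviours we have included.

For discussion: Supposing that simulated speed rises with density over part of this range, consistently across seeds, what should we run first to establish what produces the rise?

Hard-disc exclusion should slow our cells as coverage increases, because more proposed moves are rejected. A rise in speed therefore needs something that outweighs crowding. Since we measure net displacement over 50 steps, a cell can appear faster either by having more moves accepted or by travelling straighter. Neighbour alignment could do both, as it steadies headings and reduces head-on encounters, and its influence grows as neighbours become more common.

Before crediting that explanation, we should ask whether the numerical scheme could manufacture the rise. In models with soft or deformable cells, overlap corrections or shape fluctuations can move centroids more at high density. Our discs are rigid, and with overlapping moves rejected they receive no such pushes. The largest displacement is one hundredth of a diameter, so they cannot jump past each other. Counting single attempts as steps would give each cell fewer turns at high density and lower its speed, which is the wrong direction. Mishandled periodic crossings would give jumps near a millimetre, unmistakable beside the 10 µm that 50 moves allow.

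Chance and initial conditions are also unlikely explanations. We have about 160 cells even at the lowest coverage, we discard equilibration, and the supposed trend holds across ten seeds. We can therefore be reasonably confident that it would come from the behaviours we included. Adhesion remains a candidate, since it can draw cells together and keep aligned neighbours in contact, but by itself we would expect it mostly to restrain movement.

We should first rerun the same six densities and ten seeds with alignment switched off, leaving the other parameters and the analysis unchanged. Our calibration still applies, because isolated cells have no neighbours to align with. We expect speed then to stay flat or fall with density, which would show that the rise requires alignment in our model. If the rise survives, that would point to adhesion acting together with persistence.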